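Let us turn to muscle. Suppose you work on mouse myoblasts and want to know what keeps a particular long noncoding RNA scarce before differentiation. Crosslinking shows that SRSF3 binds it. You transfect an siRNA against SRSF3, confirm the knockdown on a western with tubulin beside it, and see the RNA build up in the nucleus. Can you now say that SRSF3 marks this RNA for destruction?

Notice that your western shows none of the proteins that do the destroying. In HeLa cells, removing SRSF3 also lowers RBM7, ZCCHC8 and MTR4, which make up NEXT, an adaptor for the nuclear exosome. An RNA can therefore accumulate because decay machinery is missing, even when SRSF3 binds it. We cannot assume that myoblasts behave alike, so probe knockdown and control lysates for all three, reading the bands against diluted control. If they fall, or until you look, say only that SRSF3 promotes turnover, directly or indirectly.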